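When are five confirmations really one? I've been reading about mutant libraries, where every selected winner can carry the same useless mutation. It was already common before selection, possibly through an amplification bottleneck, and they all inherited it. Observations with a common origin can repeat a common error, which bears on my next job.

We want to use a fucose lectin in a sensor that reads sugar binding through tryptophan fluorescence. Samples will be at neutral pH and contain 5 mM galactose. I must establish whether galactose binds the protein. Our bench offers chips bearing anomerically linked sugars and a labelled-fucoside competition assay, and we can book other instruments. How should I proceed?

Running both bench assays would feel like confirmation, yet tests with an overlapping weakness can simply echo each other. My negatives would resemble those related clones, though what they share is a blind spot: a separate pocket burying the anomeric hydroxyl neither accepts tethered galactose nor holds the fucoside. I could dismiss an interferent and read its fluorescence effect as fucose.

Galactose could fail both assays while matching fucose in affinity, so I'll book the calorimeter and measure both free sugars. I'll start with 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar, subtract buffer blanks, and require flat titrations at two temperatures before calling galactose a non-binder.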